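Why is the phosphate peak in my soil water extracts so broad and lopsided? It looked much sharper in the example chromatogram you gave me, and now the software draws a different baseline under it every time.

My best bet is iron or aluminium from the extracts building up on the guard or column and holding back phosphate. I can't see that example here, so compare with a fresh phosphate standard, then run an extract neat and diluted fivefold.

If only phosphate tails in the standard, replace the guard, then try the manufacturer's metal cleanup, usually oxalic acid, with the suppressor disconnected. If every peak tails, check the fittings and suspect a column void. If the standard is sharp and dilution helps, the extract is overloading the column, so dilute routinely.

Filter at 0.2 µm and remove humic colour with a suitable cartridge, checking phosphate recovery. Set fixed baseline start and end points for standards and samples alike. If the peak stays poor, use molybdenum blue colorimetry.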